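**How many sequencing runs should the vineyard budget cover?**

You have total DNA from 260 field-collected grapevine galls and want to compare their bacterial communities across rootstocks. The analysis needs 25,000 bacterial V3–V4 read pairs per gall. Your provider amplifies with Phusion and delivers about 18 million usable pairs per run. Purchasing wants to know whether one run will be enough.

**Cause of underbudgeting.** Dividing total reads by samples ignores host DNA. With standard primers, chloroplast can consume four-fifths of the run or more.

**Fix the amplification first.** Align the reverse primer to grape organelle genes and end it on a conserved bacterial base that mismatches chloroplast. Order a phosphorothioate bond between the last two bases, or replace Phusion with non-proofreading Taq. Otherwise, expect proofreading to erase the mismatch and bring chloroplast back. Check database coverage too, since Cyanobacteria and some other groups may be lost.

**Verify it.** Experience across labs is inconsistent. Sequence several representative extracts with the old and new primers, counting bacteria, chloroplast and mitochondria separately. Only after chloroplast nearly vanishes is 30–90% bacterial a reasonable working range. Most other reads will be mitochondrial.

**Then budget.** Samples per run equal R × f / (D × s), where R is usable pairs, f is the lowest pilot bacterial fraction, D is target depth and s is a pooling margin. With f = 0.3 and s = 1.5, each run holds 144 galls, so you need two.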